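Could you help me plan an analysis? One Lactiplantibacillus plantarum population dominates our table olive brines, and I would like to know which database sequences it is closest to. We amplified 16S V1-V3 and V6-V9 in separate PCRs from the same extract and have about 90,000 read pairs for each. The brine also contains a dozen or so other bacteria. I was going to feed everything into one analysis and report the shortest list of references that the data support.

Reconstruct the community three times, from V1-V3 alone, V6-V9 alone and both together, and compare how tightly each run resolves L. plantarum.

Using both amplicons sounds as though it could only remove candidates. However, a mixture model such as SMURF fits read counts, expecting each reference to contribute equally to all regions it amplifies. If PCR favors your organism in V1-V3, the model may explain the surplus with references predicted to amplify only there. Sequencing errors bring in near-identical references too. Combining helps on average, but expect a substantial minority of species to do better with one region.

1. Build the database for your primers and read length, allowing two mismatches per primer.
2. Discard read sequences below 0.01% of their region's total. Exclude references that match a region's primers perfectly but receive no reads there, remembering that this can remove rare brine organisms.
3. Run all three reconstructions on the whole community with identical settings.
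4. From each, collect every group of indistinguishable references classified as L. plantarum. Keep the small groups, since divergent gene copies and errors can split one organism.
5. Share each group's frequency equally among its members, then rescale within the species to get proportions p that sum to one.
6. Calculate ambiguity = exp(−Σ p ln p), the effective number of candidates.
7. Take the list from the lowest-scoring run as provisional, and report all three scores.

If the joint run loses, compare the species' read counts between regions and see whether the added references amplify in only one.

Choosing the narrowest run has not been validated as a rule, so check its candidates against the reads from both regions and, ideally, the full-length Sanger sequence of a brine isolate. If your organism's sequence is absent from the database, none of the runs can find it.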